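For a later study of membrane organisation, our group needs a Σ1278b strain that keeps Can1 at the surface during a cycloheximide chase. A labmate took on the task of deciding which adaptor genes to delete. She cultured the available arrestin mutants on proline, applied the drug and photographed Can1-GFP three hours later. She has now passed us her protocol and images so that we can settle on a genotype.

Most people would start with proline, as she did, to keep TORC1 quiet. However, cycloheximide then removes Can1 independently of Art1 and Bul1/2, so even the useful deletions would look worthless. This rests on few observations, and she can check it by running the triple mutant on both nitrogen sources.

She should select the strain, and perform the chase, on ammonium, where bul1Δ bul2Δ should retain Can1. Arginine, lysine and histidine must be absent because they could recruit Art1. To test adaptors in proline-grown cells, she should instead add ammonium, with recycling blocked by ypt6Δ.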